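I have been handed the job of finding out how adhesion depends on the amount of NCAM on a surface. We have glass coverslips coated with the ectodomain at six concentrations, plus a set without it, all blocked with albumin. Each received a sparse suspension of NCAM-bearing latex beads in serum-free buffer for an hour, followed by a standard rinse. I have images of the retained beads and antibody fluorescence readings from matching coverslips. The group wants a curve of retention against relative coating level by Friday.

My first question is whether the zero really is a zero. With living cells it may not be. Even sparse, serum-free cultures can attach and extend axons on glass within a day, apparently on proteins they shed, and that can hide the coating's effect. Labs differ on this, so I would check a ligand-free surface. If cells grew there, I would tether the protein to spaced gold dots and passivate the gaps with polyethylene glycol.

But these are latex beads in buffer. Nothing on these coverslips makes protein or lays down a substrate of its own, so the ordinary coating series suits the job.

I will count beads per unit area, average the fields within each coverslip, and treat coverslips as replicates. The albumin-only set gives me nonspecific sticking, which I will subtract. Then I will plot retention against background-corrected antibody fluorescence, because adsorption need not rise in proportion to the concentration applied. That axis is relative, which is all the group asked for. I can start counting today.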